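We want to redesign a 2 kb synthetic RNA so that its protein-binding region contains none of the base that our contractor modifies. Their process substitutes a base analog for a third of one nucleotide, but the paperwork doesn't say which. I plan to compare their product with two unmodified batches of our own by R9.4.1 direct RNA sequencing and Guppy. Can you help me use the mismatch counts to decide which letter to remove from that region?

Miscalls in these reads do not necessarily accumulate at the base that is modified. Biotinylated cytidine, like pseudouridine, adds errors mostly at reference U. If you go by totals, you could remove every U from the region and leave all its modified Cs in place.

Settle the base before changing the design. Find mismatches / (matches + mismatches) for every position across the whole transcript, and normalize each to your own batches. I would subtract the control value, though that choice isn't proven best. Rank the results, then compare the base composition of the 100 highest sites with that of the 100 lowest. The letter enriched at the upper end is the candidate for removal.

The approach is established only for one heavily modified template. To check yours, transcribe a standard with biotinylated CTP and CTP at 1:2, and rank your two plain batches against each other as well. If the standard misses C or the plain batches yield similar enrichment, let mass spectrometry guide the redesign. Otherwise, design the region without the letter that ranking identifies.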